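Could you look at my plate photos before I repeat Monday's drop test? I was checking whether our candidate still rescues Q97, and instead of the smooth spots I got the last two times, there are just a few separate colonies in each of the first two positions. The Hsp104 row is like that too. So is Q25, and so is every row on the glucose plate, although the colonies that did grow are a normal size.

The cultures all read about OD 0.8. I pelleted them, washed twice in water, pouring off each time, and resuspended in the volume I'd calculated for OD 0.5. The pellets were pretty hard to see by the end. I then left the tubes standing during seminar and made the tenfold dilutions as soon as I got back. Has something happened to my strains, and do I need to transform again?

Your strains are very probably fine, and you don't need to transform again. I can't see any photos here, but sparse, normal-sized colonies in every row, even on glucose, point to too few cells being spotted.

- Most likely, you poured cells away during the washes. Yeast pellets loosen in water, and your resuspension volume assumed no loss. Spin at about 3,000 g for five minutes, wash once, pipette off the liquid, and measure the OD after resuspending.
- Settling during seminar could have added to it if you sampled without mixing. Vortex just before diluting, and mix at each transfer and before spotting. An hour or two in water won't do much to viability.

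If you still have the tubes, vortex them and read the OD. A value far below 0.5 means the cells were lost, while one near 0.5 points to settling.

For the repeat, start fresh cultures from the same transformants. If they grow in raffinose, you can skip washing altogether. A 5 µl spot at OD 0.5 holds tens of thousands of cells, so the first position on glucose should be confluent. Should it still be sparse with a confirmed OD, use fresh water and plates, and check the dilution volumes.

Monday's run doesn't count for or against your candidate.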